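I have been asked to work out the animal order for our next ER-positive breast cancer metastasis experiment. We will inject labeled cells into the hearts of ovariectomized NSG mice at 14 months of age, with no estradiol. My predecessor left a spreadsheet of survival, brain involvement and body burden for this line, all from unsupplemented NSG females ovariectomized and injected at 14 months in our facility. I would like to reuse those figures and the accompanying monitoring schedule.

My first thought is to check where the figures came from. Had they come from young mice, I could badly underestimate systemic disease, since an old host can sustain ER-positive growth inside and outside the brain without ovaries or added hormone. But these records match my animals in age, strain and hormone status, so whatever aging contributes is already counted. I can use them as they stand. I will divide the number of affected survivors I need by survival times incidence among survivors, add our customary margin, and keep the existing schedule.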